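A hasty reader of flow cytometry data might conclude that macrophages with weak CD11b staining make little of this surface marker. If they were detached by prolonged, warm Accutase digestion, however, the harvest itself lowers the signal, probably because the enzymes cut the marker while freeing the cells.

A microscopist might likewise conclude that a protein leaves the edge of Toxoplasma cysts as they mature. In fact, detergent supplied throughout staining can wash it away, and does so more readily in older cysts. Both procedures erase some of what they were meant to make measurable, and treating all samples alike does not make their losses equal.

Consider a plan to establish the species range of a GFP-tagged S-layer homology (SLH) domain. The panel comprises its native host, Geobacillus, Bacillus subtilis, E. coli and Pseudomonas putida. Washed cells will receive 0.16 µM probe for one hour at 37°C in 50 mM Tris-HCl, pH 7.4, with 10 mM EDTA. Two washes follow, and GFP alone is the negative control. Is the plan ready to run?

Here too, an aid to measurement acts on the material being measured. EDTA corresponds to the enzyme and the detergent, while lipopolysaccharide and S-layers are the vulnerable material. Species differ in their envelopes, as cysts of different ages differ in sensitivity, so the host may shine while other true binders vanish. The reported range would be too small.

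An SLH domain can label untreated E. coli and Geobacillus and label neither in EDTA. The ligands probably lie in the disrupted layers, although they are unidentified, and how often this happens is unknown.

The plan therefore needs an untreated portion of every culture, including both Gram-negatives. Unlike a cyst's interior, a bacterial surface needs no opening, so the treatment can simply be omitted. Keep the other conditions the same, score only intact cells, and check surprising positives with a binding-site mutant validated on the host. Include species labelled only without EDTA in the range, and list any dark species lacking an untreated comparison as unresolved.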